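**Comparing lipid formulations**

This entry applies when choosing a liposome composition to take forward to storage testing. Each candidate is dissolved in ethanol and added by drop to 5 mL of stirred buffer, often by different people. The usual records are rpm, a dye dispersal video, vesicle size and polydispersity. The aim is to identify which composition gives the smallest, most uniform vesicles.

1. Clamp the outlet and record its distance above the buffer. Matching rpm is insufficient: falling a few centimetres can accelerate mixing roughly five- to eightfold, versus three- to fivefold for doubled speed.
2. Test three heights at three speeds each, because slow stirring can cancel the gain.
3. Time at least four filmed indicator additions per pairing, because repeats scatter and these ratios may not transfer between vessels.
4. Choose one pairing by size, polydispersity and yield. Use it for every candidate, so delivery differences cannot masquerade as composition effects.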